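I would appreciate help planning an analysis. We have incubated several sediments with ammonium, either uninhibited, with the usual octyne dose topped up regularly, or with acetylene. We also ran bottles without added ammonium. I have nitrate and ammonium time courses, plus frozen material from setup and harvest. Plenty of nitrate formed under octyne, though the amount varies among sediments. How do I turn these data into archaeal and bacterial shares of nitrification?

Begin by establishing how well octyne worked in each sediment. Bacteria can remain active despite top-ups, and simple subtraction would credit their nitrate to archaea. Your differences among sediments could therefore be differences in inhibition.

Run bacterial and archaeal amoA qPCR on the setup and harvest samples from every treatment. If bacteria multiplied while nitrate formed under octyne, treat inhibition as incomplete. That inference assumes they grow only by oxidizing ammonia.

For each affected sediment, fit nitrate and gene counts from all treatments together, using literature priors. Model each group's rate as f × maximum rate per cell × cell density × C/(K + C), with C as ammonium and K as half-saturation. Growth is yield times rate, minus decay. Set f to one without inhibitor and zero with acetylene, and let the data determine it under octyne. If the fit is good, integrate the uninhibited rates to obtain shares.

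How widely octyne fails is uncertain, so test several doses if possible. Subtract where inhibition is validated. Elsewhere, label the raw rate octyne-resistant and say that bacteria may contribute.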